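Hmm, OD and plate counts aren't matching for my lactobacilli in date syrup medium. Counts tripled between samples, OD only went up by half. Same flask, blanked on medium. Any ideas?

My best bet is that the OD is beyond its linear range. Dark syrup uses up much of the instrument's range even after blanking, and dense cultures read low anyway. Read a sample neat and diluted fivefold and tenfold in saline, each against its own cell-free supernatant diluted equally. If the back-calculated OD rises, dilute routinely to about 0.1 to 0.4.

If it doesn't, look under the microscope. Lactobacilli often form shorter cells or chains as growth slows, giving more colonies per unit of biomass. Both measurements can then be right, so vortex consistently and use OD for biomass and counts for viability.

Otherwise, check plating scatter with triplicate dilution series, counting 30 to 300 colonies. If syrup color or haze keeps interfering, read washed cells and clarify the next batch before inoculating.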